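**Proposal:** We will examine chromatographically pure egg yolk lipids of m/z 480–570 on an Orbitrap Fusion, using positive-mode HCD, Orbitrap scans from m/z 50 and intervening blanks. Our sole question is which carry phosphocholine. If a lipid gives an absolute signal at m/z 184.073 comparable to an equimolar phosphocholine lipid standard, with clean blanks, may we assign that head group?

**Review:** Most readers would ask whether a co-isolated lipid supplies the fragment, but your purity answers that.

I also considered the distance between the scan's start and these precursors, as broad windows can shortchange their outermost signals. On a Fusion, ions exceeding roughly fivefold the first mass can register weakly, probably owing to incomplete transmission. Thus 50, serviceable on a Q Exactive, can impair spectra for precursors above 250. General identification methods do better near 85, with small fragments acquired separately, though conflicting experience means their users should verify this on standards.

Your heavy fragments may well suffer, but your conclusion uses none of them. The marker at 184 lies comfortably below 250, and you aren't expressing it relative to a heavier peak. The result would support phosphocholine, so proceed from 50 as proposed.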